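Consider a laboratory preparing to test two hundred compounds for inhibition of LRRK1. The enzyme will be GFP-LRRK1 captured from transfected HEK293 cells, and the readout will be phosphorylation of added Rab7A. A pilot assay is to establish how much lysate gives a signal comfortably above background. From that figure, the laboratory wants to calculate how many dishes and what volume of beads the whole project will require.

A scale-up estimate depends on the activity recovered per dish, and this depends on the detergent. The customary 1% Triton X-100 yields about as much GFP-LRRK1 as 0.3% CHAPS or 1% digitonin, but the enzyme is less active. A Triton pilot would thus suggest that extra cells and beads are needed, with nothing on the LRRK1 blot to reveal why.

Prepare the pilot in 0.3% (w/v) CHAPS, which is cheaper than digitonin, with phosphatase inhibitors. Exclude Triton from all later buffers. Capture a range of lysate inputs around 1 mg on 10 µL of packed anti-GFP nanobody beads for two hours. After washing, incubate with 1 µM Rab7A, 1 mM ATP and 10 mM magnesium acetate for 30 minutes at 30 °C, and blot for phospho-Ser72.

Choose the smallest input that lies in the linear range and stands well clear of a kinase-inactive control. Multiply it by the number of reactions, including replicates and controls, and divide by the lysate yield per dish. Order dishes, beads and CHAPS for that scale.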